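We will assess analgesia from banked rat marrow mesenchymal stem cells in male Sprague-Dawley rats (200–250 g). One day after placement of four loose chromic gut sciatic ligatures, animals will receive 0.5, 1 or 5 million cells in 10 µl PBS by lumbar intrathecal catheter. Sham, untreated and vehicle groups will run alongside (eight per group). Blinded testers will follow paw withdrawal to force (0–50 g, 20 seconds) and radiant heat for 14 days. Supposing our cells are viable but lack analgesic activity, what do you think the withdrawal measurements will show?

Let's begin with what these tests assume. Withdrawal assays were developed in animals able to place and lift a paw normally, and intrathecal dosing was developed for solutions that disperse in spinal fluid. Loose sciatic ligatures alter paw posture but preserve withdrawal, and 10 µl is an ordinary rat dose volume. Our less ordinary ingredient is the cell suspension.

At roughly 2 picolitres per cell, five million cells occupy about the whole 10 µl. Could that mass compress roots and slow withdrawal, imitating analgesia? We would need weakness in several animals, lasting across test days and large enough to add seconds to their responses. The lumbar sac can generally accommodate this small volume, and cells can spread along the roots, so sustained group-wide weakness is unlikely. A clogged catheter or incomplete top dose is more plausible, and neither would make inactive cells look analgesic. Occasional catheter injury should also appear with vehicle. We can check gait and the opposite paw, where delayed withdrawal would warn us of a motor problem.

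We should therefore expect all three cell groups to track the vehicle and untreated injured groups. On the ligated side, force thresholds and heat latencies should fall over the first several days, reach their lowest values around days 7–14, and show no dose-related recovery. Shams should stay near baseline after any brief postoperative dip, and the opposite paws should change little.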